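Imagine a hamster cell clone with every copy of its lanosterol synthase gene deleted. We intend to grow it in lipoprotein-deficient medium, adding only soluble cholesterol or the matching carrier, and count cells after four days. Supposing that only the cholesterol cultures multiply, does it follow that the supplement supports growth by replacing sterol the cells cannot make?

Growth in an add-back experiment returns either because the product substitutes for a blocked pathway or because the block lifts. Inferring substitution therefore requires excluding the second route. That route is open in activated human CD4+ T cells treated with 25-hydroxycholesterol, where soluble cholesterol restores the repressed SREBP-2 target transcripts. Here, however, the block is a deletion. There is no inhibitor to counteract or keep out, and no supplement can restore the missing gene. Only substitution remains, so count the cells as planned and read restored growth as bypass by supplied cholesterol.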